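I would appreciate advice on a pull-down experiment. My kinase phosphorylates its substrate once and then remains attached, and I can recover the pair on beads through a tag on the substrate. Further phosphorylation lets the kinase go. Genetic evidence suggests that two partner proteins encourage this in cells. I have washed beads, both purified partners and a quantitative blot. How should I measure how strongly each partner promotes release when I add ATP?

A stalled kinase can lose its bound ADP during isolation, and with it the very barrier its regulators lower. This appears to happen with aPKC–Par6 on Lgl, where ATP alone frees most of the washed complex within minutes. If yours is similar, simply adding partners and ATP will make strong and weak regulators indistinguishable. Restore the ADP-bound state before asking what they do.

Begin with a diagnostic. Leave half the beads in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and give the other half the same buffer with 10 µM ADP. Bring both to 16 °C. I suggest 10–15 minutes with no ADP washout, but treat those choices as adjustable. Challenge both with 100 µM ATP. You are looking for rapid release that ADP strongly suppresses. If an initial burst remains, increase the loading time or ADP concentration.

Next, use loaded beads for the real experiment. Remove a starting sample, add the partners, and follow at once with 100 µM ATP. For scale, the aPKC recipe uses 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crumbs peptide. Skip any long, warm preincubation, during which partners may strip the complex unaided.

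Stay at 16 °C and withdraw aliquots at 2.5, 5, 10 and 15 minutes. Pellet each immediately, wash once with Tris-buffered saline containing 0.1% Tween-20, and add loading buffer.

Express kinase over bait relative to the starting sample, and fit F(t) = P + (1 − P)exp(−kt), with P the portion never released. Compare k(1 − P), or the early slope if release is sluggish, for ATP alone, each partner with ATP, and both with ATP. Add partners without ATP, and an AMP-PNP reaction to check the need for phosphorylation.

Even for aPKC, this mechanism is deduced from a small amount of kinetic evidence. It should help you only if ADP exit is the slow, regulated step, so confirm that your partners overcome the suppression.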